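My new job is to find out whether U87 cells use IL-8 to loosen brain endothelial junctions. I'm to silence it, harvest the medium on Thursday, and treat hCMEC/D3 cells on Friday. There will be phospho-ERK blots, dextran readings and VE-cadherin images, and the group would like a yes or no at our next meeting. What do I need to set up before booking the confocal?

The choice that matters most is how strong to make the medium. U87 medium still activates ERK in these cells at 1:50, so using it only as harvested could hide a perfectly good knockdown, perhaps because the leftover IL-8 is enough to saturate the response. At 1:20, IL-8 knockdown lessens permeability, keeps VE-cadherin in place and partly lowers phospho-ERK. There is little evidence on whether those effects really vanish in neat medium, and running both strengths will show me.

First I need comparable harvests. I'll use three independent siRNAs and a non-silencing control, match the U87 cell numbers, and confirm the drop in IL-8 by ELISA.

On Friday, starved endothelial cells will get each medium neat and at 1:20, side by side. That means 100 µL plus 1.9 mL of serum-free medium, for the control as well. Serum-free medium alone gives my baseline.

I'll lyse for phospho-ERK at 5 minutes and measure passage of 40 kDa FITC-dextran, at 1 mg/mL, at 1 hour. Coverslips need fixing at 5–15 minutes, since VE-cadherin has mostly recovered by 30.

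My slides will show both strengths whatever happens. If neat medium gives a clear knockdown effect, that answers the group's question.

If neither strength gives a gap, 1:20 might still be too strong, so I'll first try adjusting the dilution until the control responds only partway. Failing that, I'll preincubate the medium with IL-8 neutralising antibody at 2 µg/mL. That reduces the response to U87 medium, as does blocking CXCR2 with 200 nM SB225002 for 45 minutes beforehand.

If the gap appears only after dilution, I need to exclude a generally weaker medium. I'll stay at that dilution and add recombinant IL-8 up to the level in the diluted control. If the response returns to the control level, I'll tell the group that IL-8 accounts for the difference at that dose.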